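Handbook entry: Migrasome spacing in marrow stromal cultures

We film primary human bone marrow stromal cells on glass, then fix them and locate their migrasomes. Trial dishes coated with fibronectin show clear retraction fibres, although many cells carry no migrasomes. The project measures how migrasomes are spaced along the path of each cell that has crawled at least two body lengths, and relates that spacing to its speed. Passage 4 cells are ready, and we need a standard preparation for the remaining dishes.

Keep fibronectin for this project. The coating needs reconsidering when the aim is the greatest number of migrasomes per cell, because stromal cells also make them by withdrawing their edges while staying in place. Poly-L-lysine can then outyield a migration substrate. Here, every measurement comes from a travelled path, so migrasomes around stationary cells would add no usable data.

1. Coat gridded glass dishes with fibronectin at 5 µg/cm², which supports the crawling you need. Multiply 5 by the wetted area in cm² and divide by the volume in mL to get the concentration. An area of 3 cm² under 0.5 mL takes 30 µg/mL.
2. Seed the cells sparsely in low-glucose DMEM with 10% fetal calf serum. Crossing trails are difficult to assign to their owners.
3. Start filming once the cells have spread, and note the grid positions. The films supply speed and distance, and the grid lets you find each cell again.
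4. Fix with paraformaldehyde about 24 hours after seeding. Extra days allow more migrasomes to detach, which would leave misleading gaps.
5. Stain with fluorescent wheat germ agglutinin, pipetting gently to spare the fibres. Confirm a subset of the vesicles with TSPAN4, because the lectin labels membranes in general.
6. Select cells that meet the distance rule from the films, and image their entire trails. Selecting before you see the stain prevents a bias towards crowded trails.
7. Mark migrasomes along fibres, at junctions and at tips, including the small triangular ones. List detached migrasomes separately, since they may have moved from where they formed.
8. Calculate spacing for each cell and plot it against speed. Report qualifying cells with too few migrasomes to give a spacing as well.

Cells without migrasomes are normal on fibronectin. If you need more trails, prepare more dishes.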